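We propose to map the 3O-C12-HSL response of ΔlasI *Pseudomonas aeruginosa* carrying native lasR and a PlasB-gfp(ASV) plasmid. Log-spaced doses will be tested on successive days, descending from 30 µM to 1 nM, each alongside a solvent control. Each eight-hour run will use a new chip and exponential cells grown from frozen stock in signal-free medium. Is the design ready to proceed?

**Review.** A descending series invites concern about memory, because a slowly clearing readout carries strong responses into later measurements. Despite its degradation tag, GFP(ASV) can have a half-life near six hours in this species, so leftover fluorescence could make low doses look potent. Findings differ among laboratories, and anyone reusing induced cells should measure the decay.

Carry-over needs previously induced cells, though, and this design has none. Every run begins with cells that cannot make the signal and have not been given it, so one day's GFP cannot reach the next. No washout or decay correction is needed. Proceed in the proposed order, locate the plateau, and then add doses around the midpoint.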